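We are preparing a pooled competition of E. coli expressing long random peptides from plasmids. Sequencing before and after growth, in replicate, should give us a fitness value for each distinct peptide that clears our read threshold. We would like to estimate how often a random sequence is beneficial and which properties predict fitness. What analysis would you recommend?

The word that catches my attention is "distinct," because two peptides can be distinct while differing at a single residue. Such libraries can contain families of near-identical relatives that clear read thresholds and appear in every replicate. The largest can account for about a fifth of the retained sequences. Where relatives have similar fitness, a tally of peptides reuses the same evidence, giving intervals that are too tight and estimates tilted toward one family.

Begin by clustering on similarity. Single linkage on the number of mismatched residues, flanks included, is one way. Unrelated sequences differ at roughly 94% of their random positions, so scan cutoffs well below that, such as 6 to 29 for 50 residues, and choose one with stable membership. Inspect the sizes and hit counts of the largest families.

Take the member with the highest 1/SE² from each family. Estimate the beneficial fraction of detectable families, and its interval, from how many of these rise significantly. Test predictors with a random effect for family and confirm them on those representatives. Publish the family total beside the sequence total.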